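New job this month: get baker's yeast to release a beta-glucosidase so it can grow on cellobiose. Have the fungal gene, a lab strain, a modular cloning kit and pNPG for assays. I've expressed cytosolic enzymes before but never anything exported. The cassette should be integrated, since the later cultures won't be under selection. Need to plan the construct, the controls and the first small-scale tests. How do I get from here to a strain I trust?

I would build a few versions differing only in secretion leader, integrate each at the same locus, and choose by both activity and growth on cellobiose.

Start from an intron-free coding sequence, and check that the enzyme is naturally secreted and cleaves cellobiose, since some pNPG-active enzymes barely do. Locate its signal peptide with SignalP, then compare that native signal with the alpha-factor prepro leader, the Ost1 signal alone and the Ost1/alpha-pro hybrid, each replacing the original. Adding the pro region can raise or lower yield, and rankings vary between proteins and labs, so test them side by side. Use the TDH3 promoter, a standard terminator and a small C-terminal tag, keeping one untagged version. Integrate at HO or another neutral site with roughly 500 bp homology arms, confirm both junctions by PCR, and sequence the cassette.

For the first tests, take three transformants per construct:

- Include an empty-cassette strain, because native glucanases hydrolyze pNPG, and a version without a signal peptide to estimate leakage. Commercial beta-glucosidase makes a good positive control.
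- Grow at 30 °C in glucose medium buffered near pH 6, sampling at 24, 48 and 72 hours.
- Assay supernatant and washed intact cells separately, since these enzymes often stay in the wall, where they can still support growth.
- Use 2 to 5 mM pNPG in 50 mM acetate at pH 5 and 30 °C for 10 to 30 minutes. Stop with an equal volume of 1 M sodium carbonate, remove cells, read at 405 nm and normalize to OD. Residual glucose inhibits, so dilute early samples.
- Inoculate washed cells at OD 0.05 into buffered defined medium with 2% filter-sterilized cellobiose, alongside glucose and no-sugar controls. Allow up to five days, and test clones separately because producers feed their neighbors.

If activity is low, blot cells and medium, expecting a glycosylated smear. For intracellular retention, try 25 °C or another leader. If everything fails, Saccharomycopsis fibuligera BGL1 is a proven alternative.

I would trust the strain once independent clones grow reproducibly on cellobiose and retain activity after about 50 generations without selection.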